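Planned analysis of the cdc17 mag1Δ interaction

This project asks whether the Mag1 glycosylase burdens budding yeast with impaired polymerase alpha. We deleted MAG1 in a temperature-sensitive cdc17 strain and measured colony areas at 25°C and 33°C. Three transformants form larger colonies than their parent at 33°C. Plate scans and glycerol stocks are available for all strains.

Interpretation of colony size will wait for a Cdc17 immunoblot. All three transformants could have been selected for regaining an unstable polymerase, so their agreement is inconclusive. We will move the scored transformants, parent and wild type from 25°C to 33°C, harvest once the parent's Cdc17 is depleted, and normalize to a loading control. Levels above the parent's will be recorded as rescue with restored protein, cause undetermined, and no pathway conclusion will follow. Transformants with unchanged levels will proceed to backcrossing, complementation and comparison with a second pathway deletion, since other kinds of suppressor remain possible.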